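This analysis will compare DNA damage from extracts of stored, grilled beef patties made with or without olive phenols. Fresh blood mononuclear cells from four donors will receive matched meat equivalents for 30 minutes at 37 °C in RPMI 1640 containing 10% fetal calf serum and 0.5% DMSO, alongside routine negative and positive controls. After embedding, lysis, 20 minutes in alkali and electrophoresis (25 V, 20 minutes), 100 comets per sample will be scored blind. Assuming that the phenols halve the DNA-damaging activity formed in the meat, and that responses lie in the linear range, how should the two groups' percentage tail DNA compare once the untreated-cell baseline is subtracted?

Let's write down what goes into each reading. We call the untreated baseline B, the damage from ordinary patty extract D, and any solvent contribution S. In the linear range, ordinary patties give B + S + D, and phenol patties give B + S + D/2. Each donor's cells receive both extracts, so subtracting that donor's baseline removes B, and donor sensitivity largely cancels in the ratio.

The solvent term doesn't cancel if the untreated cells lack DMSO. We are left with (S + D/2)/(S + D), which any solvent damage would push towards one. How much would it take? If D were 10 percentage points, S would have to be 2.5 points just to move the ratio from 0.5 to 0.6. That would roughly double a healthy baseline. DMSO at 0.5% for 30 minutes in serum-containing medium is well tolerated and is not expected to break DNA measurably, so S should be near zero, as a vehicle control would show.

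What else differs between the extracts? One may carry residual phenols, which could scavenge oxidants or generate a little peroxide in the medium. To shift our example ratio by 0.1, they would need to add or remove a fifth of the remaining damage. Storage, grilling, extraction and dilution all reduce their concentration, while the short exposure and peroxide removal by cells and serum limit any pro-oxidant effect. Some contribution is possible, but we have no good reason to expect it to override the assumed halving.

So we expect the phenol group's baseline-subtracted percentage tail DNA to be about half that of the group without phenols. For illustration, with a 2% baseline, a reading of 12% without phenols would correspond to about 7% with them, giving net values of 10 and 5 percentage points.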